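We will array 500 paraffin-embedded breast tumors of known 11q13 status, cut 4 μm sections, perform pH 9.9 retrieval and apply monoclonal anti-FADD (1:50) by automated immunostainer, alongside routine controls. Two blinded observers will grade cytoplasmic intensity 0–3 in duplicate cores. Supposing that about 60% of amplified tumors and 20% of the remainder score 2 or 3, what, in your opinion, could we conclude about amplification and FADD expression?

You could conclude that 11q13 amplification is associated with higher FADD protein expression in breast tumors. Amplified tumors would be three times as likely to stain moderately or strongly, with an odds ratio of 6. FADD lies within the commonly amplified region, so this fits a gene dosage effect.

The numbers would be convincing. If roughly 15% of the series is amplified, you would be comparing about 45 of 75 tumors with 85 of 425, a difference far beyond chance.

One might wonder whether staining ranks the tumors faithfully, since chromogenic intensity is not linear with protein amount and antibodies can bind other targets. To create this result, however, the error would have to track 11q13 status. Both groups receive the same retrieval and automated staining, and the observers are blinded. Background, variable fixation and borderline grading should therefore affect both alike, which would tend to shrink a real difference. Cross-reaction would have to involve a cytoplasmic protein that itself rises with amplification, a remote possibility compared with the antibody detecting its intended, amplified target. Nor do you need linearity to separate weak from strong staining in duplicate cores. Some tumors will be misgraded, but that would not explain 60% against 20%.

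The relationship would be incomplete in both directions. About 40% of amplified tumors would score low, which is reasonable because amplicons vary in extent and copy number, and protein abundance is also regulated in other ways. High staining in a fifth of the remainder would indicate that amplification is not the only route to high expression.

I would report that high FADD expression is significantly enriched in 11q13-amplified tumors, giving both proportions and the odds ratio with its confidence interval. This supports FADD as one of the genes overexpressed with the amplicon, while leaving open whether it drives tumor growth.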